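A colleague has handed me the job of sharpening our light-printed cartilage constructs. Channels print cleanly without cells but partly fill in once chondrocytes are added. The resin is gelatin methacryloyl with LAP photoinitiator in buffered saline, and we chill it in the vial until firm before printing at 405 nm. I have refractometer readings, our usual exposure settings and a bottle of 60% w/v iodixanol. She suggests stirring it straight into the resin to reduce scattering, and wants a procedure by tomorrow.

The matrix here is modified gelatin, which firms on cooling and is then fixed by covalent crosslinks. I would worry about premixing if it were native collagen I setting at 37°C, because a few percent iodixanol can block the necessary fibril assembly. Nothing in this print depends on that process, and gelatin-containing resins still set in the cold with 22% iodixanol. I will stir it in as she suggests.

1. I will aim for the index of the cells, 1.37–1.375. For plain medium, the estimate is 1.335 + 0.0016 × percent iodixanol, which gives about 22% w/v. Gelatin raises the index too, so I will probably need somewhat less.
2. I will dissolve the polymer warm and add LAP and iodixanol away from blue light. Reaching 22% takes about 0.37 mL of stock per final milliliter. I will keep our usual final polymer and LAP concentrations, keep the mixture isotonic and leave room for the cell suspension.
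3. I will read a small, fully diluted sample on the refractometer and adjust the recipe to the target.
4. I will mix in the chondrocytes at 37°C, fill the vials and chill them as always, tilting each to see that it is firm.
5. I will print a short dose series at 405 nm around our normal exposure, since a changed formulation can shift the best dose. I want the one that gives solid walls and open channels.
6. I will warm the vials to melt the uncured resin, rinse the prints in warm buffer and transfer them to medium.
7. I will compare channel widths with the design, check viability and measure stiffness after equilibration, since freshly printed gels can change in buffer.

There is no need for a separate soaking stage. She can have the ordinary premixed procedure tomorrow.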